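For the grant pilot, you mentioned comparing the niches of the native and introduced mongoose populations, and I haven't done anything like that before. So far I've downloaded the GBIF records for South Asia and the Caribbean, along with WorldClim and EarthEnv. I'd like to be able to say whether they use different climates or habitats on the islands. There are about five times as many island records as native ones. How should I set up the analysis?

I'd use the PCA approach of Broennimann and colleagues (2012) in the R package ecospat, which compares niches while allowing for the environments available in each region. Run climate and land cover separately so you can say which differs. The fivefold imbalance matters less than uneven sampling, because the method compares scaled densities.

First check the names, since the Caribbean animal is the small Indian mongoose, Urva auropunctata, often filed under Herpestes javanicus. Remove duplicates, centroids and records with uncertainty above about 5 km, then thin to one per 2.5 arcminute cell. I'd want roughly 50 or more native records left. For backgrounds, use the occupied islands and the native ecoregions containing records, drawing up to 10,000 cells from each region.

Choose four to six climate variables, such as warmest month maximum, coldest month minimum, annual rainfall and rainfall seasonality. For habitat, combine EarthEnv into tree, shrub, herbaceous, cultivated and urban scores, using precisely located recent records at 1 km. Fit each PCA to the pooled backgrounds, and grid the first two axes with ecospat.grid.clim.dyn at R = 100.

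EarthEnv scores mix cover with agreement among source maps, so poorer mapping on cloudy, rugged islands could pass for a habitat shift. Take each pixel's highest score across all the original classes except open water, and compare it at records and background points in each region. If records sit where it is low, hold off claiming a shift or a liking for edges until finer, independent imagery shows whether those places are real mosaics or just badly classified.

Report Schoener's D for overlap, a similarity test with 1,000 randomisations, and stability, expansion and unfilling within the environments both regions share. That restriction matters most, because the islands lack South Asia's cold winters and deserts, so low overlap alone doesn't show changed preferences. Expansion within shared conditions is your best evidence of a shift. Report island records in climates absent from the native background separately.

As a check, subsample the island records to the native count 100 times, and repeat without the best recorded island. If the climates barely overlap or native records are scarce, simple plots of used against available conditions are enough for a pilot. Treat the habitat result as provisional, since sightings cluster around roads and resorts. Using other mammal records as the background helps show whether an apparent liking for towns belongs to the mongooses or the observers.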